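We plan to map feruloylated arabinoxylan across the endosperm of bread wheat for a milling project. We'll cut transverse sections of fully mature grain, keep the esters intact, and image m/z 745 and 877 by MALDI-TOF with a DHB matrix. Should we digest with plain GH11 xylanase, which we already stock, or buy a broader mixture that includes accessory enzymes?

Since you'll be naming peaks from their masses, the choice turns on whether the simpler digest releases anything else at those masses. Whatever does coincide gets added to the target, which matters when the intruder is abundant and the target faint.

That is the position in young wheat. Its arabinoxylan carries so much acetyl that the M+2 isotopes of fragments at 743 and 875 swamp the feruloylated peaks, and it takes acetylxylan esterase alongside the xylanase to uncover them.

Your grain, however, is mature. By that stage acetylation is much lower and the feruloylated signal relatively stronger, and xylanase alone works. Use the enzyme you have, desalted into water at about 5 U/mL. Spray 0.3 µL/mm², incubate for three hours at 40 °C in saturated humidity, and map the ratio of feruloylated to nonferuloylated signal.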